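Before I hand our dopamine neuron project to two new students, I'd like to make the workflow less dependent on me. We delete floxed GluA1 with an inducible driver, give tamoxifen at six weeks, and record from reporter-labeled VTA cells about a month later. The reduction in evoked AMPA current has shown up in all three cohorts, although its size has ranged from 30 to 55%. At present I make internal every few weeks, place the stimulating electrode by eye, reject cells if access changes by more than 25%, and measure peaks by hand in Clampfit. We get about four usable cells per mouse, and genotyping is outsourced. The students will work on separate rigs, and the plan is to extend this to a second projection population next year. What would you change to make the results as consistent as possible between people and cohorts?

I'd first standardize stimulation and normalize the AMPA response, since electrode placement is probably your largest avoidable source of variation. The effect itself has replicated, and 30 to 55% could easily be sampling noise.

1. Fix the slice level and electrode position, for example 100 to 150 µm rostral to the cell, and photograph it. Collect input-output curves and AMPA/NMDA ratios in picrotoxin, measuring AMPA at -70 mV and NMDA at +40 mV, 50 ms after stimulation. Add miniature EPSCs if NMDA currents also change.
2. Have each student record both genotypes, blind and interleaved, with tamoxifen-treated, Cre-positive controls and a fixed dose and interval.
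3. Make one shared batch of internal per cohort, check pH and osmolarity, and freeze single-use aliquots at -80°C.
4. Keep your 25% access rule, add a ceiling of about 20 to 25 MΩ, and log every exclusion.
5. Replace hand measurement with one script, validated on your old recordings. Treat the mouse as the unit of replication.
6. Save tissue for repeat genotyping, and stain each cohort to count the labeled cells that have lost GluA1. The reporter can switch on without both copies being deleted, so a varying share of escapers could shift your effect size. Plot every cell against the control range, but don't exclude cells for normal AMPA currents, since that is your outcome.

Before you step back, match temperature, flow and filtering across rigs, then have both students record slices from the same three or four mice, swapping rigs halfway. Pilot retrograde labeling now, check deletion in the new population, and run the original population alongside it next year, because baseline properties differ between VTA projections.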